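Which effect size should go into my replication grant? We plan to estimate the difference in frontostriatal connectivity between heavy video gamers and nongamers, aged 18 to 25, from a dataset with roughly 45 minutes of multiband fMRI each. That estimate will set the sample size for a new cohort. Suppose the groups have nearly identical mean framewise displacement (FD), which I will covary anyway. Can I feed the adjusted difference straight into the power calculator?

First find out whether that difference depends on how you model motion, since your budget will inherit it. Required sample size scales roughly with the inverse square of the effect, so halving the effect quadruples recruitment.

Matching means leave a lot unexamined. At these ages, about half the variance across FD features lies outside overall magnitude, in spikiness, frequency content and autocorrelation.

Build twelve features per run. Seven describe the distribution: mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Two come from a maximal overlap wavelet transform: the variance fraction at 0.01–0.08 Hz, and the log of variance above 0.08 Hz divided by variance at 0.005–0.01 Hz. Three are wfbmesti's Hurst estimates. Average over runs, standardize, and retain about five principal components.

See whether these separate gamers from nongamers or predict connectivity beyond mean FD. Then estimate your difference with and without them, keeping mean FD throughout. Shrinkage wouldn't prove artifact, because the components might carry real trait variance. Show both estimates in the grant and budget for the smaller.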